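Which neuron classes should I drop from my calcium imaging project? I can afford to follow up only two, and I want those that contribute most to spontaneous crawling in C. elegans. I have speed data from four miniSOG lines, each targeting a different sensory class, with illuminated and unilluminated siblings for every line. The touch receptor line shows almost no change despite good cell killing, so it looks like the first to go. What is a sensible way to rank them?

Most people would sort the lines by the speed lost after illumination, but that could discard an important class. Worms with miniSOG in touch neurons can be slow before any exposure. Their remaining drop is then small, and they rank last even if the cells matter greatly. Experience varies between labs, and nobody has established how common this is in other cells, so check all four lines before choosing.

1. Set up a sensitive assay. Film hermaphrodites on a lawn at steady temperature, away from vibration and stray light. Try a 30-minute rest followed by a 15-minute recording. Bare agar or males can obscure touch-related lethargy.

2. Run each line and its background-matched noncarriers with and without illumination. Add mec-4 loss-of-function worms, which should come out slow.

3. Subtract unilluminated noncarrier speed from unilluminated carrier speed. This is the number that decides whether a line can be ranked at all. Use crawling data, as touch responses can stay nearly normal in slow animals.

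4. Take illuminated minus unilluminated speed in noncarriers to get the light effect. Subtract that from the corresponding carrier difference to get the added ablation effect. Give every contrast a confidence interval that allows for plate and day.

5. Mark any line with a depressed baseline as unresolved. Don't credit that deficit to the neurons either, because the insertion or background might explain it. Retest with an independent or lower-expression line. A class earns a low rank when both carrier groups move like noncarriers while the mutant is clearly slower.

6. Verify the deciding cases through acute silencing with ACR1. Feed retinal and compare green light near 520 nm, which activates the channel, with red at 630 nm. Run no-retinal and nonexpressing controls, and check those strains' baselines as well.

Then choose your two classes using ablation effects from lines that start out crawling normally.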